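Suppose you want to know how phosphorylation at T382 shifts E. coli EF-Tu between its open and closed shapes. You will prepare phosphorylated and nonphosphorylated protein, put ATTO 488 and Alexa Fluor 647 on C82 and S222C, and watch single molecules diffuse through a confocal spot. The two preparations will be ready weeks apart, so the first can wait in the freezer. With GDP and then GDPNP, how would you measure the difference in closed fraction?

A hasty comparison could credit the phosphate with something the freezer did. High FRET tells you that the dyes are close, and you will be tempted to call all of it closed. But this labeled protein can come out of a freeze and thaw with an extra population at roughly 0.9 to 1, even if you flash-froze it in 25% glycerol. That knowledge is anecdotal, and you can't predict which tube will be affected. Freeze only one of your two proteins, and any such population goes straight into your difference.

So label each protein just before you measure it, and never freeze it. Begin with the nonphosphorylated form in GDP. It is predominantly open, so you should reproducibly see no distinct population above about 0.9. Record a fresh GDP histogram for the phosphorylated form too, since it needs its own reference. Then move on to GDPNP.

What if you must use a frozen tube? Measure it in GDP and overlay the matching fresh histogram. If they agree, carry on. If the high-FRET fraction has climbed, label new protein before you say anything about T382.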